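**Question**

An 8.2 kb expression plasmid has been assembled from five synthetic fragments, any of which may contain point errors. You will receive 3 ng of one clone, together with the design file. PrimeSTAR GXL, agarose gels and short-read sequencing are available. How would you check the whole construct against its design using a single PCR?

**Model answer**

No part of this circle can be taken on trust, so there is no safe place to hide a primer. Amplification rewrites each binding site to match its oligo. An error within the roughly 50 bases covered by a back-to-back pair could therefore be corrected in the product while remaining in the clone, and a faulty construct would pass.

Use inward-facing primers in unique sequence, with about 130 bp between their 5′ ends and 85 bp between their 3′ ends. Although small amplicons usually dominate a PCR, GXL also amplifies the complete circle plus the overlap from plasmids of 8-11 kb. Its efficiency is just below that of an outward pair, and the reason is not known.

Run 30 cycles, annealing at 60°C and extending for 2 minutes at 68°C. Of the two bands on 0.7% agarose, sequence the one near 8.3 kb. It holds each primer site twice, as a terminal oligo and as an internal copy. Trim the former and compare the latter with the design, using reads that pass the primer's 5′ end, where any underlying error should show.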